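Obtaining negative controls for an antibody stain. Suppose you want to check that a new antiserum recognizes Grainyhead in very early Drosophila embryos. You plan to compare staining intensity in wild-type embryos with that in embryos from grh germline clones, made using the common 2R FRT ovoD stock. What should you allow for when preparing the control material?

Expect that cross to give no usable mothers, because this ovoD chromosome is zygotically lethal in combination with grh alleles. Adjusting the heat shock won't help. Instead, induce FLP clones in FRT42D grh/FRT42D GFP females with maternally expressed GFP, and mate them to males lacking GFP. Eggs from heterozygous germlines fluoresce, whereas those from mutant clones don't. If the fathers are grh/CyO, ftz-lacZ, missing stripes do not prove that an embryo also lacks zygotic grh. Hand-select the few nonfluorescent embryos before fixation and use them as your maternal-loss controls.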